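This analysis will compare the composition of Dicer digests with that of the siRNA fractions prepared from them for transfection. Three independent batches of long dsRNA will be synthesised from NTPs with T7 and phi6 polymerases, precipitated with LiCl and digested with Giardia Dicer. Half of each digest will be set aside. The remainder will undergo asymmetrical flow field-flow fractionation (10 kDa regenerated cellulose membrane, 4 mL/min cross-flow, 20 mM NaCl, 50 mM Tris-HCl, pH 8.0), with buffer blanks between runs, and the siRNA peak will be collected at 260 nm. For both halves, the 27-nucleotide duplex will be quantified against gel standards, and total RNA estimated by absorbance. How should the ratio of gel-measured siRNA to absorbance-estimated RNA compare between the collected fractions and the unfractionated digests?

Let's start with what absorbs at 260 nm. Synthesis gives us long dsRNA, some single-stranded RNA and unused NTPs. LiCl leaves most NTPs in the supernatant, though some travel with the pellet. Dicer then produces our duplex, along with partial products and uncut RNA. In the reserved half, all of these count towards absorbance, but only the duplex counts in the gel band.

Now we send the other half into the channel. Could NTPs end up in our peak? At about 0.5 kDa, they wash through the 10 kDa membrane during focusing and cross-flow, so very little should remain. The duplex, roughly 17 kDa, is largely retained and elutes ahead of the slower-diffusing long RNA. Any duplex lost through or onto the membrane lowers both measurements together, costing us yield.

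What about enzymes? The polymerases and Dicer are roughly 75–100 kDa and should tend to elute later, although some overlap is possible. Protein absorbs roughly thirty times less than RNA per unit mass at 260 nm, so even equal masses would shift our ratio by only a few percent. Fragments close to the duplex in size may also come along, leaving us a little short of complete purity.

We should therefore expect a higher ratio in the collected fractions, approaching one within gel calibration and extinction coefficient error, and a lower ratio in the digests. The gap will be largest in batches with the most nucleotide carryover and incompletely digested RNA.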